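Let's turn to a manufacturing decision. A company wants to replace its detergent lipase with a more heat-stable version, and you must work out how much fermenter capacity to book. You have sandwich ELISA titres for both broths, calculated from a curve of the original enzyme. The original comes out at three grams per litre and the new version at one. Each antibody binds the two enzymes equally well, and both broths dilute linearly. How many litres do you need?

If you tripled the volume, you may have bought capacity to fix a calibration error. A sandwich can misread a variant severalfold despite matching affinities, possibly because capture disturbs the distant detection site. Diluting cannot expose an error that scales every well equally.

So purify both lipases from that process, establish their concentrations by A280, and dilute each in blank broth to make its own standard curve. Remeasure each broth against the matching enzyme, since you cannot predict the error's size or direction. Only then divide the required mass by the titre, allowing for purification losses.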